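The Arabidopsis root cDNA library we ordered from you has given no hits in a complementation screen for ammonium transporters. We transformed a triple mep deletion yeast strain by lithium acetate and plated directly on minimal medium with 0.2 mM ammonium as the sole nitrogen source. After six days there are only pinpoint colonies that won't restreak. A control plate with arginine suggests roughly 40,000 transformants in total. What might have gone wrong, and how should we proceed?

My best bet is that you screened too few clones, under conditions that made them hard to recover. Transporter cDNAs can be rare, and only some are full length and well expressed, so 40,000 transformants could easily miss them. The pinpoints are probably background growth on stored or trace nitrogen.

Before using more library, transform a known transporter such as AtAMT1;1, ideally in the same vector, alongside empty vector. Plate each directly on 0.2, 0.5, 1 and 2 mM ammonium and on arginine, then also test washed cells from the arginine colonies on the same series. If the positive control works only after recovery or at higher ammonium, selection was too harsh. If it works directly at 0.2 mM, suspect coverage or the library.

If it fails throughout, check the medium and promoter. Use yeast nitrogen base without amino acids or ammonium sulfate, at about pH 6, and cover any remaining auxotrophies. Leave out dropout mix, which supplies nitrogen. Confirm on the vector map that there is a yeast promoter, and use galactose instead of glucose if it is GAL1.

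For the repeat, aim for about a million transformants. Run 10 to 20 high-efficiency transformations with about 1 µg of library each, using log-phase cells, freshly boiled carrier DNA and a 40 minute heat shock at 42°C. Recover on 0.1% arginine plates selecting for the plasmid, then pool the colonies and freeze aliquots so you can rescreen without transforming again. Wash twice and plate five to ten times your transformant count at the ammonium level that best separates the controls, probably 1 mM. Allow up to ten days, and confirm hits by rescuing and retransforming the plasmid.

If the control works and the larger screen is still empty, check insert sizes in 20 random clones and test the library for AMT1;1 by PCR. Send us those results and the lot number, because mostly short inserts or no product would point to the library itself.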